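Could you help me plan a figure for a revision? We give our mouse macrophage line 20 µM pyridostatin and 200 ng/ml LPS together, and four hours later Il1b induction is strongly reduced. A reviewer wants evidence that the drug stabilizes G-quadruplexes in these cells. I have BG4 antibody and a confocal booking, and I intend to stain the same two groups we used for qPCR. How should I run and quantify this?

Leave LPS out of your main comparison, and stain pyridostatin against vehicle in unstimulated cells. LPS added at the same time as the drug, or earlier, can erase the increase in BG4 signal. Cytokine suppression can persist under co-treatment regardless, so your two qPCR groups could hand the reviewer a negative figure for a working compound.

I would proceed as follows.

1. Seed the same line for two groups, 20 µM pyridostatin and matched vehicle, each treated for four hours. Keeping the dose and duration ties the figure to your qPCR.
2. Check viability at that dose with LPS present. A concentration that is harmless alone can be toxic in combination. If you must lower it, do so in both assays.
3. Fix and stain the groups together, and image them with identical settings. Outline nuclei using a DNA counterstain and record BG4 intensity in each.
4. Perform three independent experiments. For each, divide the drug group's mean by the vehicle mean, and plot the three ratios. Values consistently above one support stabilization.
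5. Use spare coverslips for LPS alone and simultaneous treatment. The evidence for signal loss is limited to one line, ligand and stimulus, and these groups will tell you whether yours behaves similarly.
6. If the reviewer insists on elevated signal in LPS-exposed cells, give the drug four hours before LPS, with a matched vehicle pretreatment. An increase established first can survive stimulation. Repeat the Il1b measurement on that schedule.

I would not count on flow cytometry or an antibody-independent pull-down to rescue the original design, because the loss can appear in those too.

If the ratios hold up, write that pyridostatin stabilizes G-quadruplexes in these cells at the dose used. Avoid claiming that they remain elevated during co-treatment or explain the fall in Il1b, since this figure tests neither claim.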